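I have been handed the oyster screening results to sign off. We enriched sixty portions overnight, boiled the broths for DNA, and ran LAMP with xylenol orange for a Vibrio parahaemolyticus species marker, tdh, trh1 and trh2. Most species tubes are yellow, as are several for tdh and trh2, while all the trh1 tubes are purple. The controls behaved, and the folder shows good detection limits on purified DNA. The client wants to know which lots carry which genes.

A yellow tube arises when DNA synthesis releases enough acid to take the pH from about 8.5 to below 6.7. A weak reaction can make product and stop short. Oyster extract might do that to just one primer set, so neither the yellow species tubes nor the purified DNA limits vouch for trh1.

I therefore need evidence for each gene in oyster. I will spike replicate target-free portions in tenfold steps from 1 to 10,000 CFU, then enrich and boil as usual. I will record colour, run those same reactions on a gel away from our setup bench, and test the extracts by qPCR. A ladder from a purple tube means the readout failed, whereas detection by qPCR alone suggests poorer amplification. Any gene needing a larger inoculum by colour gets flagged.

For now, all three genes are unvalidated, so their negatives in species-positive lots go to qPCR. Anything I cannot retest will read "not detected by colour, unconfirmed". Perhaps trh1 really is absent. Once a gene matches qPCR in oyster, I can stop confirming it routinely.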